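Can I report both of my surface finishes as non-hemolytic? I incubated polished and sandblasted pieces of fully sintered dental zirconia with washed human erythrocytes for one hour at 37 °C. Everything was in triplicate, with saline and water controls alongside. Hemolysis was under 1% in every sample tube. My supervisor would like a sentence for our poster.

Yes, you can. An early pass is doubtful when a ceramic dissolves or exchanges ions, as resorbable silicates do. Those materials go on altering the buffer, and they need a 24-hour reading with its own controls before anyone compares them. Yours is fully sintered zirconia, which is essentially inert in this assay with either finish, so the ordinary short test answers your question. Give the means and spread, and write, "Both finishes were non-hemolytic, below the conventional 2% limit, after one hour at 37 °C."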